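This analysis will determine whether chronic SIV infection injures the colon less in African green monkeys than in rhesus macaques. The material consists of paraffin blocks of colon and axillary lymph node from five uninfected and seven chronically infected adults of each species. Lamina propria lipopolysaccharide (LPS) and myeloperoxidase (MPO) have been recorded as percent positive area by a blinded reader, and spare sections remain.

The primary contrast will be infected minus uninfected staining within each species, assessed against between-animal variation. Absolute levels cannot rank barriers, because healthy green monkeys with intact epithelium exceed healthy rhesus and match some chronically infected rhesus. As support for that pattern is limited, both uninfected groups will be restained in one batch.

A finding of barrier failure will require an increase over baseline, claudin-3 breaks (100 × damaged length / total length) and microbial products in axillary nodes. Abundant but unchanged staining without breaks or spread will be classified as containment.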